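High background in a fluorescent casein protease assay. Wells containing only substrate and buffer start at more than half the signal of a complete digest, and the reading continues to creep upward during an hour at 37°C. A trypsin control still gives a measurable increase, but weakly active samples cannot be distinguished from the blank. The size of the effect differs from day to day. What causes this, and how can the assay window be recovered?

Most likely the substrate is already partly digested by a contaminating protease, which would explain the high start, creep and variability. Compare old and fresh substrate in old and fresh buffer for an hour at 37°C, alongside buffer-only wells.

1. If the background follows the old substrate, the stock is degraded or contaminated. Replace it and freeze single-use aliquots at -20°C in the dark.
2. If the creep follows the old buffer, suspect microbes or trypsin carryover. Use fresh, sterile buffer and filter tips, and dispense trypsin last.
3. If fresh reagents also drift, suspect warming, evaporation or chemical dye release. Prewarm and seal the plate, and try pH 7.5, set at 37°C because fluorescein is pH sensitive.
4. If the fresh blank is high but steady, the substrate is poorly quenched or contains free dye. Desalting removes free dye, while BODIPY casein usually gives a wider window than FITC casein.

Aim for a blank below 10 to 20% of a complete digest. Start with 5 to 10 µg/mL BODIPY casein in black plates, and compare slopes after subtracting matched blanks.

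If weak samples remain borderline, digest FITC casein for several hours, precipitate with 3 to 5% final TCA, spin, and read the supernatant diluted into 0.5 M Tris, pH 8.5. This removes the background from intact substrate.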